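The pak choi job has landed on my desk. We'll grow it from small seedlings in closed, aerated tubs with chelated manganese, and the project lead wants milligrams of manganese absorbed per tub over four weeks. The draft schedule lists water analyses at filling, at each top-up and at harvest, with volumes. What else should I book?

Above all, I need to book tissue analysis of whole plants. I'll split a few per tub into young leaves, mature leaves, stems and roots, dry them at 80 °C to constant mass, and send them off with a reference material. Uptake will be each part's dry mass times its concentration, summed and scaled to the tub.

My reason is what happens with lettuce in closed, aerated deep water, where about half the manganese fed appears in neither plants nor solution. I can't assume pak choi does the same, but if it does, our water figures would double the answer. Nor can I borrow a correction, since the gap spans zero to over half in different systems.

I'll still work out depletion, meaning starting amount plus all additions minus final amount, for both manganese and potassium. If tissue agrees within about 10%, water figures will do for these conditions. If both elements are off, I'll revisit volumes and drying. If only manganese is short, I'll hand over the tissue value and mark the balance as unaccounted for.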